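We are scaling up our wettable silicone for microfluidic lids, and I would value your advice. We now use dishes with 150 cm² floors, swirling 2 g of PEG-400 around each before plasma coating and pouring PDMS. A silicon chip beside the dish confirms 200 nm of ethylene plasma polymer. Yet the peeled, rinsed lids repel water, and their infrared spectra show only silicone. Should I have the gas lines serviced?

Hold off on the service, since the chip shows that deposition works. The likelier culprit is your PEG layer, at about 120 μm. Transfer needs 20–30 μm and tends to fail past 50 μm. The skin's folds are thought to rest on the dish bottom during casting, though this has only been inferred.

1. Record the mass of a dish freshly activated with Ar/O2 plasma.
2. Pour in about 15 g of PEG to wet the whole floor.
3. Invert it at about 35° over a tray and drain under vacuum, starting with 60 minutes.
4. Reweigh, and adjust the time until 0.33–0.51 g remains. Depth in μm is 10,000 × mass in grams/(1.123 × 150), with wet walls causing an overestimate.
5. Deposit your usual coating, with argon treatment on either side. Look for a continuous matte finish, and lengthen the next drain if it is missing.
6. Cast one lid, peel and rinse it. Check for angles of 0–20° across the face and PEG bands near 2860 and 3100–3650 cm⁻¹ before making more.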